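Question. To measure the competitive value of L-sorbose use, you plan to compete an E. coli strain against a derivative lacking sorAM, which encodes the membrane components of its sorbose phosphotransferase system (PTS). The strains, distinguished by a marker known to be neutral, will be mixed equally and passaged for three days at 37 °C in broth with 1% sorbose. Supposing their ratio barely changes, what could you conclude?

Model answer. A marker cost is the usual concern in competitions, but this marker is neutral. More serious is that the design disables one way of achieving something and scores only the end result. If a second way sustains that result, the loss looks unimportant. For example, a fragment of the cell protein Alix holds a partner protein at two sites, so a binding test stays positive even after a mutation breaks one contact.

Here the second way would be another importer. PTS transporters overlap in specificity, and the mutant retains all its sorbose enzymes. Both competitors may therefore be eating the sugar, and a tie would hide most or all of the pathway's value. We could not conclude that sorbose use is worthless.

Indeed, E. coli lacking sorAM can still grow on 1% sorbose, probably through other PTS transporters, whereas deleting the reductase gene sorE abolishes that growth. Make an in-frame sorE deletion instead. Since the evidence is limited to one strain, test washed cells on sorbose alone for 72 hours, with parent and no-carbon controls. Sorbose can inhibit a sorE mutant, so also grow it in broth with and without the sugar. Then compete in both media, and report any effect accompanied by inhibition as lost nutrition and sugar sensitivity combined.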